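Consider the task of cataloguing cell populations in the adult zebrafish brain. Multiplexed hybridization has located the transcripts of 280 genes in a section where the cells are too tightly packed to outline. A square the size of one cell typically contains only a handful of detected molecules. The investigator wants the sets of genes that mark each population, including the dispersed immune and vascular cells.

A handful of molecules is too few for markers to vary together reliably, so independent component analysis may assign components to individual genes. Larger, mixed squares can still yield multigene signatures of dispersed cells. Fit about 100 components at widths from 10 to 90 µm, and count each component's genes with loadings at least three standard deviations from its mean. Select a width well clear of the surge in components having only one to three such genes. The usual starting value, 40 µm, rests on limited evidence, so repeat this count for every new tissue or panel.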